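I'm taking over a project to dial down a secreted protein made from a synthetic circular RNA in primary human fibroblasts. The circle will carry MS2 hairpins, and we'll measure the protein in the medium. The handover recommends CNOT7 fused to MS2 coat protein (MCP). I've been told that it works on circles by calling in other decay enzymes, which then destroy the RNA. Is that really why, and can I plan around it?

That explanation is only a possibility. Recruitment of decay or translational repression machinery has not been shown, and recruited nucleases might instead be attacking nicked circles or linear leftovers. What I can rely on is that tethered CNOT7, like DCP1A, removes over 90% of a synthetic circle's luciferase output in human cell lines, and that catalytically dead CNOT7 still represses. Dropping it because my RNA lacks a tail would be a mistake.

With a new payload and primary cells, I need my own measurement. I'll try MCP fusions of CNOT7 and DCP1A first, with YTHDF2 and Flag alongside, on circles with and without hairpins, purified as they will be for real use. I'll normalize secreted protein to a cotransfected hairpin-free reporter, then divide by the Flag mean. If raw hairpin-free output sinks too, I'll back off the dose and check viability.

I'll write "degraded" only if RT-qPCR across the circle's junction shows a fall. For the project itself, I'll pick the fusion that lowers secretion most through the hairpins.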